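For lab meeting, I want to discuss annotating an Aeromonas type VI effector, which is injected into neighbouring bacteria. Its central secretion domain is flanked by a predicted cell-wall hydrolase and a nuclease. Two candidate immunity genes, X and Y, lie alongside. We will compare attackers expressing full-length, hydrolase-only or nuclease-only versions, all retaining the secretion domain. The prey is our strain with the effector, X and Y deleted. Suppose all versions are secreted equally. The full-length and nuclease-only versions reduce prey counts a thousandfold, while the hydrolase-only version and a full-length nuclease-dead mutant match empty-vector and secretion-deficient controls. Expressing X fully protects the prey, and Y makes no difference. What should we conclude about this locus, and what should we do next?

Start with what could make the nuclease result misleading. Truncation might create an artificial toxin, or the central domain might do the killing. Neither fits, because inactivating the nuclease in the full-length protein abolishes killing despite equal secretion. Protection by X completes a consistent toxin and immunity pair.

The hydrolase is harder to read. It could misfold when its neighbour is removed, but the full-length nuclease-dead protein is equally harmless, so truncation is an unlikely explanation. Nuclease killing cannot be masking it in that mutant either. It might help the nuclease cross the wall, but the nuclease-only version kills just as well, so any such help is dispensable here.

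That makes it tempting to call the hydrolase inactive and Y unnecessary. However, comparing the domains also means comparing two targets with different defences, and your prey is the strain that normally makes this effector. Deleting X and Y removes only the protection encoded at this locus. The prey keeps its own wall chemistry, its envelope stress responses and any cross-protective immunity genes elsewhere. A working hydrolase could therefore be harmless to this strain while killing competitors. That is only a possibility, but every arm uses the same prey background, so none of your controls excludes it.

Y's lack of effect adds no independent evidence against the hydrolase. With no hydrolase killing to prevent, even a perfect immunity protein would give this result.

I would annotate the effector, with good confidence, as an antibacterial nuclease with X as its immunity protein. Describe the other domain as a predicted hydrolase with no detectable toxicity against the parent background, and leave Y unassigned.

Next, attack a few unrelated prey, including laboratory E. coli, comparing the nuclease-dead protein with a version also mutated at the predicted hydrolase active site. Use attackers lacking their other antibacterial effectors, since unrelated prey lose the kin immunity that kept those silent, and let nuclease-only killing confirm delivery. If hydrolase-dependent killing appears, that prey is the place to test Y.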